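A biochemist naturally trusts an antibody that gives one clean band. Yet a Sigma-1 receptor antibody that does so on denaturing blots can give an extra band on heavily loaded native blots, even from cells lacking the receptor. Its source is unknown.

Immunologists similarly trust standard macrophage markers. In inflamed mouse skin, however, these can also label cells bearing the neutrophil marker Ly6G, probably of different origin, which swell the macrophage count. In both cases, specificity is assumed beyond where it was established.

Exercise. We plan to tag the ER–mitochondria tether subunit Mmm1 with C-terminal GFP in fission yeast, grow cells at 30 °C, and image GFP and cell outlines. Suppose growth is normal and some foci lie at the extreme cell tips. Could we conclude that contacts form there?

Solution. Identity again rests on a single label, which cannot distinguish its intended target from other things it marks. A tip focus could, like the extra band or the Ly6G-bearing cell, be something else, and we would map contacts where none exist.

In budding yeast, C-terminally tagged Mmm1 forms unexplained foci away from mitochondria and partner subunits in about a quarter of cells, despite normal growth. Fission yeast needs its own check. Add a mitochondrial matrix marker and tagged Mdm12, collect whole-cell stacks at 0.2–0.3 µm steps, and inspect each tip focus slice by slice. A contact should adjoin a mitochondrion and contain Mdm12. Until then, report only "Mmm1 foci at cell tips".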